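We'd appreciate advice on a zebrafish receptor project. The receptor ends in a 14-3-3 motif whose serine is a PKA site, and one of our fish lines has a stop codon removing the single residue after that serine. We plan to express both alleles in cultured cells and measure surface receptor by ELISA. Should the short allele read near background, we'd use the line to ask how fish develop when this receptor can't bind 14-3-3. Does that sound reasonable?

Measure affinity before interpreting the fish that way. In human TASK-3, a similar truncation removes most surface expression and impairs phosphorylation, yet the phosphorylated tail still binds most isoforms. Your ELISA couldn't distinguish that from a true knockout.

Start with labelled synthetic phosphopeptides for both alleles. Titrate 10 nM of each with several zebrafish 14-3-3 isoforms, from 1 nM to 100 µM, by fluorescence polarization, including unphosphorylated controls. A Kd 3 to 25 times the parent's is only a first guess for spacing the points.

Next, run parent, truncated and serine-to-alanine constructs from cells on one Phostag gel, with and without phosphatase. If the truncation is underphosphorylated, compare both tails for 10 minutes at room temperature with 20 nM PKA and 100 µM ATP. If phosphorylation is normal, examine other partners, such as COPI, too.

If only the parent phosphopeptide binds measurably, use the line as a knockout for the isoforms tested. If the short one also binds, report its affinity and phosphorylation, and make a serine-to-alanine line for your developmental question.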